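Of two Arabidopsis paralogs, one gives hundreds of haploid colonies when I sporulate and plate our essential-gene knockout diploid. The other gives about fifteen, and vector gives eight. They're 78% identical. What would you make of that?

The first paralog complements, and the second is unresolved. Fifteen versus eight is within ordinary plating variation, and both may represent escaped diploids or aneuploids. However, plating can miss real rescue, including partial rescue. How often varies between labs, so check by dissecting tetrads before calling it negative. Paralogs at 78% identity can easily behave differently, though that alone doesn't establish different functions in the plant.

Dissect about twenty tetrads on YPD, alongside vector and yeast gene controls, and allow a week. Small or third surviving spores count as rescue if they carry the deletion and depend on the plasmid. Call it negative only if none appear, the yeast gene rescues and about fifteen wild-type spores received the plasmid.

I'd consider these causes, in order:

1. It may rescue weakly or be toxic. Incubate for several more days and look for tiny colonies. Compare counts without knockout selection too, which will expose poor sporulation or toxicity. If it slows otherwise healthy cells, use a weaker promoter.
2. The protein may be poorly expressed or mistargeted. Sequence the construct, check the splice form, and compare the N termini with TargetP, since plant paralogs often go to different compartments. Remove any predicted plastid transit peptide. If a western blot shows little protein, try a stronger promoter or codon optimization.
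3. It may have diverged in activity or partner binding. This becomes the best explanation once tetrads confirm the difference and expression and localization check out.

Repeat the plating with three independent transformants, normalizing to haploid counts without knockout selection. Meanwhile, if your plasmid carries URA3, patch the fifteen colonies onto 5-FOA alongside colonies from the working paralog. Truly rescued cells cannot lose the plasmid and won't grow, whereas escapers will.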